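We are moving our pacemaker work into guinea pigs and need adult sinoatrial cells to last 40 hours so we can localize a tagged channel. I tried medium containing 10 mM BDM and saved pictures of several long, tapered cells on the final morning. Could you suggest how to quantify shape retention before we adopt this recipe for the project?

First find out how typical those cells are. Adult mouse sinoatrial cultures in BDM tend to shorten and round up like unsupplemented cultures, yet still offer a few beautiful examples. Your pictures cannot exclude that pattern.

In mouse cells, 20 µM (S)-nitro-blebbistatin protects length and spindle fraction, while approximately 6.5 µM blebbistatin protects length with slight spindle loss. Even there, labs have had mixed results, and doses may not carry across species. Treat these as starting concentrations to test in guinea pig cells.

Allocate portions of each preparation to both drugs, BDM and medium alone. Capture broad fields at random at 0 and 40 hours. Score the elongated percentage using every cell, however round, as the denominator. Also record cell density for detachment and length along the midline, noting whether you included round cells.

Let about three preparations guide your final replication. Choose the condition that best retains both shape measures, then wash out the drug and compare firing and action potentials with fresh cells.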